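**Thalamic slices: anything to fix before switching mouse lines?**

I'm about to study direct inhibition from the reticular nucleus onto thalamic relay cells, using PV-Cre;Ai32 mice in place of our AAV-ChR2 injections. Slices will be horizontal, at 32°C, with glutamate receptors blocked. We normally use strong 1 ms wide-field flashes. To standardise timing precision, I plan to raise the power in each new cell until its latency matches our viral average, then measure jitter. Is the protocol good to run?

**Best answer**

You're adjusting an average in order to control a spread. That only makes sense if they are linked, and they needn't be. When a system takes a little longer to get going, by an equal amount each time, its responses are postponed but remain just as tightly clustered.

Your new source of opsin may introduce that sort of postponement. At dopamine axon synapses onto striatal projection neurons, Ai32 can lengthen latency compared with virus while jitter stays similarly low. The likely explanation is that weaker expression fires the axons later but still reliably. If that applies in thalamus, you'd be correcting a loss of precision that never occurred, and giving every cell a different stimulus, which would confound your jitter comparison.

I'd expect a later mean and similar jitter at your usual power, although in a different pathway that is a suspicion to test. Remove the latency-matching step. Pilot both routes with the same 1 ms flash, starting at about 5 mW/mm² every 30 seconds. Time each sweep's onset, and compare per-cell means and standard deviations separately. Vary the power as a diagnostic if jitter rises or failures appear. If the standard deviations overlap, keep the light fixed and report each route's latency separately.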